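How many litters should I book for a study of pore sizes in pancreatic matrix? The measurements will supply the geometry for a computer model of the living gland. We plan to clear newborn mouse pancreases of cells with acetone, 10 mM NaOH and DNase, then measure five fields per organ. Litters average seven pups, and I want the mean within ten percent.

Before counting animals, notice that your emptied specimens must represent full ones. Soft compartments can fold once their contents leave, and because they all err in the same direction, averaging more of them cannot help.

Newborn pancreatic matrix does collapse under this treatment, probably because the cells were bracing it. Extra litters would give you a precise underestimate of pore size, and a model with far too little room in it.

Book a pilot first, perhaps three litters, and add a stabilizing step on dissection day. Ahead of the acetone, rock the intact organs in freshly made 5 mM EDC in 0.1 M MES, pH 4.7, for 5 minutes at room temperature, then rinse well. This short crosslink keeps lobules open and leaves the cells extractable. Its dimensional accuracy has not been established, so divide each litter among native, crosslinked and uncrosslinked preparations. If the crosslinked spaces match the native outlines, calculate your final numbers from the variation among litters and pups in that group.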